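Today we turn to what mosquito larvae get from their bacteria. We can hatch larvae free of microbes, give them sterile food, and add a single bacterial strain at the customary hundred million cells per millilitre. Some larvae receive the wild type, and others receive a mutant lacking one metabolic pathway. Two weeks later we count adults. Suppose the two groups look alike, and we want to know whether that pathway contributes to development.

Think about what we poured in. Those cells grew in rich broth, and they are probably a meal in themselves. The mutant may never need its missing pathway to feed the larva. You could add replicates or measure every wing, and that subsidy would still be there. So change the dose first. Start with about a thousand cells per millilitre, and the bacteria must build their population from the larval diet.

First, set up each mutant and its isogenic parent at both 10³ and 10⁸ CFU/mL in one experiment. Wash the cells, plate to verify the doses, keep food equal and include uninoculated controls.

Second, make sure the parent reliably supports development at the low dose. If it doesn't, work upwards to the lowest dose that does.

Third, house sterile first instars singly and score them daily for 14 days, separating adults, stalled larvae and deaths. Five independent replicates is a reasonable start.

Fourth, count viable bacteria in the water over time and in fourth instars. You need this because a mutant that fails to multiply or colonise could give fewer adults for that reason alone.

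Fifth, fit a binomial mixed model, adult ~ strain * dose + (1 | replicate). Compare mutant with parent within each dose, and correct for multiple comparisons.

Now, fewer adults with normal counts suggests a metabolic contribution, and recovery at the high dose tells you it was masked. Confirm that by complementation. Say "dispensable" only when the low-dose confidence interval excludes a meaningful loss, and name the dose and diet.

The evidence here is narrow, covering fatty acid degradation in Escherichia coli, with Aedes aegypti on fish food. The mechanism is inferred and the threshold dose is unknown, so let your own two doses show whether it holds for your pathway.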